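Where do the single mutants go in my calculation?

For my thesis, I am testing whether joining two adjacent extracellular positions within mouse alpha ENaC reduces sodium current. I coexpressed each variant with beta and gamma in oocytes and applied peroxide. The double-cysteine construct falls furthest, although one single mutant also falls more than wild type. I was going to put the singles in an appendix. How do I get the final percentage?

Best answer: They belong in the denominator. That sensitive single mutant suggests peroxide inhibits without your intended bond, so a wild-type comparison would give the bond too much credit. See whether its extra loss remains after a one-minute wash and two minutes of 10 mM DTT. If so, you have a side reaction.

For every construct, divide final amiloride-sensitive current by initial current to obtain R. Assuming independent effects, R_expected = R_single1 × R_single2 / R_wildtype, and your percentage is 100 × (1 − R_double / R_expected).

However, bonding and side oxidation compete for one thiol, making this approximate. A large correction deserves a second reagent. Give fresh oocytes of all four types 1 µM copper sulfate for around 40 seconds, rinse, and finish with 10 mM DTT for 60 seconds. Copper can join the pair with little effect on controls, though the evidence is limited to one pair and you should verify wild type first.

If the double alone drops, holds through the rinse and recovers in DTT, make copper's whole-cell inhibition your thesis number.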